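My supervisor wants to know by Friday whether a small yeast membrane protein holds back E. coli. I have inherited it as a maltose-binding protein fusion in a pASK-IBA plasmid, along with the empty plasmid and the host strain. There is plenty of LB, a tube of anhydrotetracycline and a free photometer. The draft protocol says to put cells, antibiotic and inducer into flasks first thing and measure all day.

The line I need to change is the one about adding inducer first thing. Anhydrotetracycline present from inoculation can slow cells that carry only the empty vector. If I compared the construct with and without inducer, I could blame that on the protein. If I compared it with an already struggling empty vector, I could miss a real effect. Testing inducer on the bare host would falsely reassure me, as plasmid-free cells tolerate this dose. The vector control can expose the trouble, but avoiding it takes better timing.

Here is my plan.

1. I'll start three independent overnights each of construct, empty vector and host, leaving antibiotic out for the host.
2. I'll dilute them to OD600 0.05 and let them grow uninduced.
3. **As each reaches 0.5, I'll divide it**, giving one half 0.2 µg/mL inducer and the other solvent.
4. I'll measure then and every 30 minutes for four hours, diluting samples that exceed the linear range.
5. Growth won't stay exponential, so I'll count doublings to an endpoint fixed now: D = log2(two-hour OD / induction OD).
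6. I'll find ΔD = D(induced) − D(uninduced) for each pair. Inhibition means the construct's values are more negative than the empty vector's.

Before believing anything, I need the two empty-vector curves to coincide. Support for 0.5 is narrow, and our host may differ. If they separate, I'll reduce the dose or wait longer, then check that protein is still produced. I'll also look for filaments, which distort OD, and retest any inhibition with a small tag in place of the bulky fusion.

A subtle effect could escape this short window. Should I need more time, I'll induce empty vector at 0.1, 0.25 and 0.5 and adopt the earliest density that leaves its growth untouched.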